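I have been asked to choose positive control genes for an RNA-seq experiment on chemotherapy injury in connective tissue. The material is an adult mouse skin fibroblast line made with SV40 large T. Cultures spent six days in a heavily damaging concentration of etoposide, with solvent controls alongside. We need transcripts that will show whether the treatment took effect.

I should include Cdkn1a, Mdm2 and Gdf15 and expect them to rise, provided Trp53 is intact. Dropping them because of large T would confuse an inhibited protein with a missing gene. Days of heavy damage may overcome that inhibition and stop growth.

I am extrapolating from limited evidence on telomere uncapping, so I will first compare treated and solvent samples by quantitative PCR, then test Hallmark p53 enrichment in the sequencing. I won't call the pathway inactive without looking, or extend my prediction to a brief, mild dose.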